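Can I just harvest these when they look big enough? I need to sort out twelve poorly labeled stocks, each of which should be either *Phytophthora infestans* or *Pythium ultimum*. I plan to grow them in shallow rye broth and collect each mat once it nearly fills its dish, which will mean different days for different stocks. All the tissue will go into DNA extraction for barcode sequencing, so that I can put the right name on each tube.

Yes, harvesting by eye is fine. The time to be careful with large mats is when you compare metabolism or gene expression between species. In shallow rye broth, these organisms have taken nearly all the free amino acids by 80% coverage, even though they go on growing. For that kind of comparison, you would collect early samples near 20% coverage and assay the broth from each dish.

Your tissue is all going toward identification, and a barcode reads the same however much food was left around the mat. Harvesting early would only give you less material, and a broth assay would change none of your labels.

Lift each mat with clean forceps, rinse off the broth, blot it, and take as much tissue as your extraction protocol calls for. Change tools between stocks and include an extraction blank. Then amplify and sequence the barcode and compare it with reliable references. Go ahead and collect each mat on whichever day it is large enough.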